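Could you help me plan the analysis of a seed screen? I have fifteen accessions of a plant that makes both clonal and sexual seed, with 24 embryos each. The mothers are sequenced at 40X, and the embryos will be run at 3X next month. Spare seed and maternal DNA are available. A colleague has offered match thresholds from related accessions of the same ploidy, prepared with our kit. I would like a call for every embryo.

Make room on that run for one to three separate 3X libraries from every mother. This matters most because certain genotypes match themselves poorly at shallow depth, even when ploidy and kit are unchanged. Your colleague's thresholds would make their clones look outcrossed. Subsampling the 40X data cannot reproduce library variation.

1. Add known clonal embryos and sexual controls.
2. Retain biallelic SNPs with at least 10–12 supporting reads, one per kilobase. Score maternal homozygous and heterozygous sites separately, with at least 50 of each.
3. Inspect replicates mother by mother, and model low scorers apart.
4. Fit fifth-percentile quantile regressions, testing coverage and control type. Where a group lacks known clones, lower its heterozygous cutoff by the fifth-percentile gap between ordinary replicates and clones.
5. Call embryos passing both cutoffs probable clones, and those failing both outcrossed. A heterozygous failure alone suggests selfing. A homozygous failure alone suggests an outcrossed unreduced egg or a similar father.

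Use your spare seed for flow cytometry on odd families, since recalibration can still miss clones.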